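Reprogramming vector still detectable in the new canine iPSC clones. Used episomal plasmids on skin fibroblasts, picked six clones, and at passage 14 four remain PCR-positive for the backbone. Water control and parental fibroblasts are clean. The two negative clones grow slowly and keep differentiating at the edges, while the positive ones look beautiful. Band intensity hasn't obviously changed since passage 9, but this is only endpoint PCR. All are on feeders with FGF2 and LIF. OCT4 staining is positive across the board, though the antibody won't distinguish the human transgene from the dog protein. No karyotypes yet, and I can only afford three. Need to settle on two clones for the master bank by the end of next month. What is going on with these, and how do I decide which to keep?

The four positive clones probably depend on retained transgenes, either integrated or persistently episomal, while the negatives struggle without them. This is common in canine iPSCs.

Run backbone copy-number qPCR on passage 9, if stored, and current cells. Falling levels suggest episomal loss, while a steady copy or more per cell suggests integration. Add species-specific RT-qPCR for transgene OCT4 and dog OCT4 and NANOG, with no-RT controls.

Freeze all six now. Subclone any declining positives, and give the negatives fresh feeders, daily FGF2 and manual picking. Confirm their negativity with a second vector amplicon.

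Karyotype the best three within a fortnight, then bank two with normal chromosomes, endogenous expression and three-lineage differentiation, preferring vector-free clones even if slower. If only positives qualify, bank them provisionally as vector-retaining and rederive.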